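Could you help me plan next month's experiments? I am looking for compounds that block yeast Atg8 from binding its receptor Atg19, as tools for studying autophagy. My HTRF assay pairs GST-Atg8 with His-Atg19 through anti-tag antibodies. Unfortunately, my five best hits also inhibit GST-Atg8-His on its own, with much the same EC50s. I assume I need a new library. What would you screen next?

What catches my eye is that your control protein contains Atg8. A compound that binds Atg8 might lower both signals through a single event, which would also explain the matching EC50s. Put off the new library until you know whether that has happened.

First, obtain His-tagged GST. Find the GST-Atg8-His concentration that reproduces your screening signal, and use that concentration for both controls, with the same buffer and antibodies. Run the five compounds as dose responses on both and on the original pair, checking raw donor emission for quenching or fluorescence.

If His-GST falls over a similar dose range, abandon that compound. If it stays flat, measure binding to Atg8 with the GST removed, by SPR or thermophoresis. Include any weaker hits that spare both controls for comparison.

For binders, ask whether less Atg19 co-precipitates per unit of recovered Atg8, and then test Atg19-dependent cargo delivery in yeast. I cannot give you odds, as experience with this pattern is limited and aggregated or denatured Atg8 could produce it too.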